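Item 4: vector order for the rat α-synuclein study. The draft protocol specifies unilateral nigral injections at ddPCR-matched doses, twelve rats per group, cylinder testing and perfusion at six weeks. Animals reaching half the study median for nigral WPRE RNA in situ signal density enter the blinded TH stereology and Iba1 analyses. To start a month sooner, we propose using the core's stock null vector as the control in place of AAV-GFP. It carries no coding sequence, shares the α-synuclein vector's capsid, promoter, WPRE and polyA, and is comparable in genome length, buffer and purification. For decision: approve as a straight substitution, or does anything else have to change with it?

Matching capsid, dose, genome length, buffer and purification takes care of most reasons that two preparations would differ in delivery or inflammation. Dropping GFP loses a control for foreign protein load, but GFP can itself be toxic in the nigra, so a null is a defensible comparator. Nor do you need fluorescence to locate the injection, since both vectors carry WPRE.

The inclusion rule, though, measures WPRE RNA, and sharing the DNA element doesn't guarantee equal amounts of transcript. In one vector it sits on a translated message, and in the other on an RNA with no coding sequence, whose processing and stability may be quite different. Equally good injections could therefore give different signal densities. Matching by ddPCR counts the genomes going in and cannot settle this.

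With a median pooled across the study, that difference becomes selection. If the null transcript is much scarcer, well-injected controls will fall below the cutoff, leaving only the most heavily transduced, while the lowered median lets poor α-synuclein injections through. The TH and Iba1 comparisons would then involve groups filtered for different effective doses, and blinding would not repair it. The size and direction of any RNA difference are unknown, but with twelve rats per group, a few exclusions matter.

Separate medians for each vector would remove the scale problem. They would still leave another risk, because at six weeks the RNA comes from surviving cells. A rat with severe α-synuclein toxicity could lose enough transduced neurons to look like a missed injection and be excluded for showing the effect you want to measure. A pilot comparing the transcripts wouldn't solve that either, and would use up the month you hope to save.

Approve the null vector with one accompanying amendment: replace the RNA threshold with prespecified technical exclusions, based on recorded injection failure or a needle track outside the target, judged blind to group. WPRE staining can stay as a description of expression, and the order can go in now.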